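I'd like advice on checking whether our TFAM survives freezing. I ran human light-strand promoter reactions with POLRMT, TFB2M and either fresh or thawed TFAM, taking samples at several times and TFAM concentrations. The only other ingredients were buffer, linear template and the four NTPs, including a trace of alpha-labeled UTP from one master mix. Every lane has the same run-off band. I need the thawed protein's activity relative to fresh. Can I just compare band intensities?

You can. The special difficulty at this promoter arises when transcription is started with a short RNA primer. Across the three identical opening bases, a dinucleotide slips or forms a dead end, and a +2 to +4 trimer works poorly, so primed assays need the 5′-phosphorylated +1 to +3 trimer. Your reactions initiate from NTPs alone, leaving no primer choice to distort the yield. Your products also share one length and one labeling mix, so their intensities are proportional to their amounts.

1. Measure each run-off band on an unsaturated scan and subtract local background.
2. Plot signal against time, and fit the linear portion for every reaction.
3. At each TFAM concentration, divide the slope for thawed protein by the slope for fresh protein.
4. Judge the preparations mainly on the rising part of the titration. Excess TFAM inhibits, so a loss of active protein can be hidden at high doses.
5. Repeat with independently thawed aliquots, and report the ratio with its spread.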